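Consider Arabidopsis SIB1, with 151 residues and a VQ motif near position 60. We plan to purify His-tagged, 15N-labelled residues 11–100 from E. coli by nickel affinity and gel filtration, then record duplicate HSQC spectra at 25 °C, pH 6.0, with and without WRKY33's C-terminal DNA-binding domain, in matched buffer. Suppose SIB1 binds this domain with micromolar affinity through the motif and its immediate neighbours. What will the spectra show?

If clean, reproducible spectra were to mislead you, one candidate would be the truncation, since both samples would lack the same residues. To matter, the missing ends would have to supply important contacts or support a fold. With binding through the motif near position 60 and its neighbours, you have roughly 40 or more residues to spare on each side, and VQ proteins are largely disordered. The fragment should therefore report this interaction faithfully.

The other blind spot is the unlabelled WRKY33 domain, which is invisible in the HSQC and needs zinc to fold. Stripping that zinc could give you a false negative in perfectly matched buffer. However, pH 6.0 alone is unlikely to empty a structural zinc site, and your plan includes no chelator. A proton spectrum of the domain would readily confirm its fold.

Free SIB1 should give sharp peaks crowded between roughly 7.7 and 8.7 ppm in the proton dimension, as expected for a disordered chain. At typical NMR concentrations, much of it will bind. For example, 100 µM of each partner with a 5 µM dissociation constant gives about 80% occupancy. The bound segment will tumble with the folded domain, and micromolar binding often adds exchange broadening.

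Expect the peaks from the VQ motif and its neighbours to weaken markedly or disappear when you add WRKY33, with some small shifts at the edges of that stretch. Peaks from the distant flanks and tag should stay sharp and nearly unmoved. If exchange is slow enough, weak new dispersed peaks from the bound state may appear, especially with excess partner. With backbone assignments, a plot of bound-to-free intensity against residue number should show a trough around position 60. That localised loss marks the binding region, although not every affected residue need make direct contact.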